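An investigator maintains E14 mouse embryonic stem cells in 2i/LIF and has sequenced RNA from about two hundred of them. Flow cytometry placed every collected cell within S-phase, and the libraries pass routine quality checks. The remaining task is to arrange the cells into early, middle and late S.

Derive staging genes in this line by sequencing DNA and RNA together from additional single cells. Fit expression against 100 × replicated bins / analyzed bins, and order the original cells using the genes that follow this score. Panels from other systems transfer poorly.

Seurat's defaults may label over half the sample G1, because two negative scores suffice for that call. The scarce S and G2/M labels generally indicate early and late S, respectively. Exact proportions are not established, so compare labels with DNA measurements, and never discard cells on a G1 label alone.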